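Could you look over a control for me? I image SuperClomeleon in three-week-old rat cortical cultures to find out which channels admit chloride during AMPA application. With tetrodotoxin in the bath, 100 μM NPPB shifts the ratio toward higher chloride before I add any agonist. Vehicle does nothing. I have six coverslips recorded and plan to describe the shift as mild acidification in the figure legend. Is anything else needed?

Hold that legend, because the chloride gain may be real. NPPB can depolarize neurons, drawing chloride through routes it leaves open. Just 10 mV raises the passive level by about half.

First, repeat NPPB alone for four minutes in about 8 mM external chloride, substituting gluconate. Losing the rise supports influx, while keeping it suggests pH or optical interference. Substitution can alter pH too, so check with an indicator.

Second, record NPPB's voltage effect through gramicidin perforated patches. Passive entry requires a voltage positive to chloride reversal. The causal link remains unproven, so test whether clamping voltage prevents the rise.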